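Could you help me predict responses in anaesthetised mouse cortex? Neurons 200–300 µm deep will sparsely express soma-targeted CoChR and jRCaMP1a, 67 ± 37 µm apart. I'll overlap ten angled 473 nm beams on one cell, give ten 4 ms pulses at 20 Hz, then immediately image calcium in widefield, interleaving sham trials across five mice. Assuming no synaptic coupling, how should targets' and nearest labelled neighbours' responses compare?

The important detail is that the ten beams arrive at different angles, so their intensities add fully only at the target. A cell above or below it typically meets one or a few beams, each carrying about a tenth of the power.

Could scattered blue light still fire the neighbours? At 200–300 µm, scattering is substantial, but it is mostly forward-directed and leaves a concentrated focus within a dimmer halo. Your average neighbour is four or five cell-body diameters away, and soma targeting removes most of the opsin from processes crossing the focus. To fire, that neighbour would need to be unusually sensitive, or the power would need to be well above the target's threshold. Given your spread of distances, occasional cells within roughly 30 µm may be recruited, but they should be a minority.

At powers just sufficient for reliable firing, expect targets to show clear calcium rises that decay over seconds. Nearest neighbours should respond far less, with most close to their sham values.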